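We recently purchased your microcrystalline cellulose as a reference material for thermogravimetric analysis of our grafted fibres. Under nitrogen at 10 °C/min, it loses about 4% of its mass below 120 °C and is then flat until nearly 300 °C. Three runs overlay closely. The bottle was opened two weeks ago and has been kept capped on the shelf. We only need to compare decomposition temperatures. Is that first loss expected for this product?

Yes, that is expected. The first loss is adsorbed water, and microcrystalline cellulose typically holds about 3 to 5%, even in a capped bottle. The flat plateau and closely overlaid runs show that it is behaving normally, so you can use the data you have.

For your comparison, normalize each curve to its mass at 150 °C and report the extrapolated onset and derivative peak temperatures. Normalizing matters most if you quote the temperature at 5% loss, which the water would otherwise distort. Treat the grafted fibres the same way, keeping sample mass, pan type, gas flow and heating rate consistent.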